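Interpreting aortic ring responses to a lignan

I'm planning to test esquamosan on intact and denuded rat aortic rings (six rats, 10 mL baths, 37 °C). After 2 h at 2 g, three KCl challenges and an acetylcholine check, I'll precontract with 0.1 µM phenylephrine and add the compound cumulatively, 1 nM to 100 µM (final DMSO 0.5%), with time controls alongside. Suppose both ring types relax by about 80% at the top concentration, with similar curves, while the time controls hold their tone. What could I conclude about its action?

The solvent deserves attention first, because DMSO accumulates with each addition and can itself relax precontracted aorta. At 0.5%, its effect is usually small, roughly from nothing to 10–20% of the induced tone. It would have to be several times larger to explain an 80% relaxation. If the time controls receive matching DMSO additions, their steady tone excludes this directly. If they receive nothing, they exclude only spontaneous fading, and matching the vehicle would sharpen the estimate of effect size. In either case, solvent is an unlikely explanation for most of the response.

The comparison between ring types depends on successful denudation, since residual endothelium could make the curves look alike. The acetylcholine check covers this, provided intact rings relax substantially and denuded rings barely respond. Denuded rings often contract more strongly to phenylephrine, so relaxation should be expressed against each ring's own precontraction.

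A lipophilic compound at 100 µM could also depress contraction by injuring the muscle. This would matter most if tone collapsed only at the final addition and never recovered. Nothing described points to injury, and a graded curve followed by a restored KCl response after washout would make it unlikely.

The supported conclusion is that esquamosan relaxes phenylephrine-contracted rat aorta by about 80% at 100 µM and does not require the endothelium to do so, which points to an action on the smooth muscle. Similar curves argue against a major contribution from endothelial nitric oxide or prostanoids. They do not distinguish alpha-1 receptor antagonism from reduced calcium entry, potassium channel opening or effects further downstream. Testing rings contracted with high KCl and with a non-adrenergic agonist such as U46619 would begin to separate those mechanisms.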